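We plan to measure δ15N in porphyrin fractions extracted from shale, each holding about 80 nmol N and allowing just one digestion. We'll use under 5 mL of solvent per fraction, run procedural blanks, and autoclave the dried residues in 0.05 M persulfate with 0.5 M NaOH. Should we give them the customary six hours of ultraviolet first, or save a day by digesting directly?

Solvent nitrogen is the usual objection to irradiating, but at roughly 0.13 nmol per mL, yours should be under 1% of the sample, and your blanks will measure it.

A slow, inherited pretreatment does invite questions, because such steps sometimes just compensate for a poor reagent. Pure vanadyl octaethylporphine, for instance, converts almost completely in your recipe without irradiation, and its reputation for resistance probably comes from recipes short of base.

Dropping the step on those grounds, however, requires knowing that the reagent alone can handle your material. Yours is a natural extract, which may contain other metal complexes and accompanying organic matter. Results on pure standards don't cover it, and one digestion per fraction leaves nothing for a comparison.

Follow the custom. Irradiate for six hours in dichloromethane, dry completely, and digest as planned.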